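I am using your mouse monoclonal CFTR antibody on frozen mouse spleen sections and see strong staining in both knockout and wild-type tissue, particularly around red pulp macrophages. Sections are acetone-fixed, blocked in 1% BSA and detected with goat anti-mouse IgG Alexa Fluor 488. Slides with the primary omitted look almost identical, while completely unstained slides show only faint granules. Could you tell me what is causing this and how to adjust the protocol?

Your anti-mouse secondary is almost certainly detecting the spleen's own IgG, which is abundant in red pulp blood, in plasma cells and on macrophage Fc receptors. That explains why the signal persists without primary and in the knockout, and BSA will not block it. The faint granules in unstained sections are typical macrophage autofluorescence and only a minor contributor.

For your next run, mask the endogenous IgG before adding the primary:

- After fixation and rehydration, block for 30 to 60 minutes in 5 to 10% normal goat serum.
- Apply unconjugated goat anti-mouse IgG (H+L) Fab fragments at about 0.1 mg/mL for 1 to 2 hours at room temperature. Use monovalent Fab, because whole IgG or F(ab')2 can capture your primary. A fluorescent mouse-on-mouse kit is a convenient alternative.
- Wash three times for 5 minutes, then apply the primary overnight at 4°C, trying two or three dilutions.
- Wash again and apply the secondary at about 2 µg/mL for 45 minutes. One specific to the primary's IgG subclass should reduce background further.

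Test the block first on adjacent sections with secondary alone, with and without Fab. The blocked section should look close to unstained. Then compare wild type, knockout and a concentration-matched isotype control at identical exposures.

If background persists, as it can in spleen, label the primary directly and omit the secondary. Alexa Fluor 647 is a good choice because autofluorescence is lower in the far red, and most labeling kits work best with carrier-free antibody. Add anti-CD16/32 Fc block with this approach, but take care using it with an anti-mouse secondary, which may recognize that rat antibody. A knockout-validated rabbit primary is another option.

CFTR is scarce in spleen, so successful blocking may leave very little signal. Include wild-type and knockout intestine, looking for apical crypt staining only in the wild type, and check that your clone's datasheet lists mouse reactivity, since many CFTR monoclonals recognize mouse protein poorly.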